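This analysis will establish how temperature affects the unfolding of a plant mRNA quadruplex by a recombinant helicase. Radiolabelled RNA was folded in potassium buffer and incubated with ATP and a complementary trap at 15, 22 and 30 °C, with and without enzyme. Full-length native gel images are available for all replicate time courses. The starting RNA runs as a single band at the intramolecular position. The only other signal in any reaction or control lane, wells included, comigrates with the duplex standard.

A rate read hastily from duplex formation can be credited to the wrong structure. This happens when the preparation also contains intermolecular quadruplex, usually visible as a slow band, which can supply the product while the intramolecular form remains folded. Here the starting material is a single intramolecular species, and no third species appears at any temperature. Duplex formation therefore reports the intended reaction, and the standard analysis will be used.

1. We will measure background-corrected duplex (D) and folded RNA (M) in each lane and calculate the product fraction, P = D/(D + M).
2. We will plot each helicase time course beside the trap-only control for the same temperature, since warming may itself speed capture.
3. We will fit each replicate to P(t) = c − A·exp(−kt), where c is the plateau and A is the amplitude.
4. We will compare k and A across temperatures, with uncertainty estimated from the replicates, and attribute unfolding to the enzyme only where it exceeds the control.

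Rates will be described as apparent because openings that close before capture are not recorded.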